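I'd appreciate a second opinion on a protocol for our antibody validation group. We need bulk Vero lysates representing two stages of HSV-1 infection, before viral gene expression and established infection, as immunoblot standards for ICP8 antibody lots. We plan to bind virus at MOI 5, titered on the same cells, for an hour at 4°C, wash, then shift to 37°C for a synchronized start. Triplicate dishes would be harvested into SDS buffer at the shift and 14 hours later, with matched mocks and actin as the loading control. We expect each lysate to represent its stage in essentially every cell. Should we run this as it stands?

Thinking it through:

I'll start with whether essentially every cell gets infected. At an MOI of 5, the Poisson expectation leaves about 0.7 percent uninfected, and the titer comes from the same cells. Cold binding followed by washing could lower the effective dose, but even an effective MOI of 3 reaches about 95 percent. Vero cells are highly permissive and cannot make type I interferon, so I don't expect a substantial resistant population. A few lagging cells would barely alter a bulk immunoblot.

Could the first sample already contain ICP8? At 4°C the virus attaches, while entry and gene expression are effectively blocked, and harvesting directly into SDS at the shift leaves no time for synthesis. Bound virions will contribute structural proteins, which would matter for an antibody against VP16 or a capsid protein. ICP8, however, is the viral single-stranded DNA-binding protein and is not a major virion component. A crude stock could carry some over from infected cell debris, but washing should reduce that to a trace at most relative to the later sample.

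Is fourteen hours too late for an early protein? ICP8 synthesis peaks earlier, but the protein accumulates and persists in replication compartments, so I expect a strong band near 130 kDa. Individual cells will differ in their progress, yet established infection is a broad enough category to include them. They may be rounding by then, though most should remain attached. Host shutoff reduces actin synthesis, but existing actin is stable enough to serve as a loading check for this comparison, and the matched mocks will reveal cellular cross-reactivity.

I am fairly confident that both lysates will represent their intended stages and make suitable standards for comparing ICP8 antibody lots. I would run the protocol as it stands.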